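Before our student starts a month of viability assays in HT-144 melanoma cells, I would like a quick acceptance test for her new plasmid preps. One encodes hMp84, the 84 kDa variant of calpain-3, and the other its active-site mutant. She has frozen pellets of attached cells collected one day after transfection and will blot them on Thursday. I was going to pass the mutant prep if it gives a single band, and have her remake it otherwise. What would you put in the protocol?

Drop the single-band rule, because it would probably reject a good prep. An inactive protease can still be cut by its neighbours, and this variant need not follow muscle calpain-3, whose mutant stays largely intact. In melanoma cells, expect both constructs to show substantial, roughly equal full-length protein and similar fragments, notably around 60 kDa, even though essentially only the wild type harms the culture.

1. Accept the prep on sequencing and expression, then verify inactivity through substrate cleavage.

2. Repeat the transfection alongside empty vector, saving floating cells separately at each matched harvest. Wild-type protein can disappear from the attached population by about three days.

3. Put one parallel well directly into denaturing buffer to expose any breakdown during extraction.

4. Express fragment signal as a share of fragment plus full-length signal. An unchanged share in the mutant suggests other proteases, a reduced share suggests mixed processing, and absent fragments indicate dependence on hMp84 activity.

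Keep these checks, since the expected pattern rests on sparse blot evidence without a direct activity assay.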